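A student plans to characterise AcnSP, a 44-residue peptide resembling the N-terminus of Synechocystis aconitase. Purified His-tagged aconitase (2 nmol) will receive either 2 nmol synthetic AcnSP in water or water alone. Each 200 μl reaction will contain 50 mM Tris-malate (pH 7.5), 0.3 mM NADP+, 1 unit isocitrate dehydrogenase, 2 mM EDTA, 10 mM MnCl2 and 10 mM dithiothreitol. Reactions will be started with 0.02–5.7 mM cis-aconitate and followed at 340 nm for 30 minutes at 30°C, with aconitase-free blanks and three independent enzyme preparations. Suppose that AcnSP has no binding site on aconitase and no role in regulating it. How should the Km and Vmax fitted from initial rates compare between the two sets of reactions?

Km and Vmax should be the same in the two sets, within experimental error, and the curves of initial rate against cis-aconitate concentration should overlie each other.

A peptide that neither binds nor regulates aconitase could only change the rates indirectly, and there is too little of it for that to be likely. Adding 2 nmol to 200 μl gives 10 μM. Even if each molecule bound several metal ions, it would barely affect the roughly 8 mM manganese left after chelation by EDTA. Any residual acid from peptide synthesis should be absorbed by the 50 mM buffer, and 10 mM dithiothreitol dominates the redox conditions. The peptide should not absorb appreciably at 340 nm, and a fragment this short cannot form an aconitase active site.

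Both sets share the same coupling enzyme and NADP+ supply, so any limits these place on the fitted constants apply equally. The three enzyme preparations may differ in Vmax because their iron-sulfur cluster content varies, but within each preparation the ratios with and without peptide should be close to one.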